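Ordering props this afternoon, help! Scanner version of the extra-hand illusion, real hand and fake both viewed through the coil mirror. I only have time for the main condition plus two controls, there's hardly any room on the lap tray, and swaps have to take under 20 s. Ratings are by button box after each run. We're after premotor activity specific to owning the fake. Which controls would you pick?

I'd pick asynchronous stroking and the same fake hand rotated 180 degrees, with synchronous stroking of the aligned fake as your main condition.

1. The asynchronous control keeps the view and amount of touch the same while weakening ownership, and needs no swap. Alternate the strokes on the real and fake hands with a lag of at least 500 ms, preferably jittered, and keep the number and length of strokes matched.
2. The rotated control keeps synchronous brushing and the same object, but makes the posture impossible. It covers the objection that premotor cortex is simply responding to synchrony, and needs no second prop on the tray.

Look for premotor activity that is greater in the main condition than in each control, using a conjunction, then relate it to the ownership ratings. Without a rotated asynchronous condition you can't test the full interaction, so it is good evidence for ownership rather than proof of specificity.

Order one lifelike hand matching the stimulated side, plus a spare, two identical all-plastic brushes with long handles, hook-and-loop tape and a cloth to cover the wrist. Choose a short wrist so it can turn within the tray, and mark both positions. Get written confirmation that there is no wire armature or metallic pigment, and have your MR safety lead clear everything.

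If the rotated hand won't fit or can't be seen in the mirror, use an opposite-side hand in the same spot. It swaps quickly but may leave more residual ownership, so add one to today's order as a fallback. Judge that control on ownership ratings alone, since people may still feel touch on both hands, and averaging the two can hide the drop in ownership. A block usually abolishes ownership more completely, but confounds it with seeing a hand.

Before scanning, have someone lie in the bore to check that both hands and brushes are visible, and time the swap. Cue the brusher over headphones and put the button box in the unstimulated hand. If runs contain several conditions, ask for a separate rating of each.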